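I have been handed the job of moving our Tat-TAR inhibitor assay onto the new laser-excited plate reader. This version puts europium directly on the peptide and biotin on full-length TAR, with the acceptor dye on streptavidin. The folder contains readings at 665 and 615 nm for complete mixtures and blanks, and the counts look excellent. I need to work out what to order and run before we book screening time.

These counts arise whenever europium sits close to an acceptor, whatever brought them together. The new reader cannot tell me whether Tat is occupying the bulge.

That makes streptavidin my main concern. With these partners it can produce bright, poorly displaceable signal, even with biotin on the RNA and streptavidin carrying the acceptor. Clustering on its four sites might explain this, but that is unproven. The evidence is limited to one pair and buffer, so I will check ours directly. Full-length TAR worries me too, because it can keep signaling without its bulge.

I will order a replacement alongside the controls: the Tat motif with a few native flanking residues and an N-terminal FLAG, europium anti-FLAG, and a 31-nucleotide 5′-Cy5 hairpin. Both formats need matching labeled bulge deletions and arginine substitutions. I also need those mutants and both wild types unlabeled.

My first plate will compare R, the 665 nm emission divided by the 615 nm emission. I want either labeled mutant to approach background, allowing some residue for the RNA. I want competition from unlabeled wild types and none from unlabeled mutants. Otherwise I change the tag or RNA length, however many counts it costs.

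Assuming FLAG passes, I will cross-titrate around 50 nM of each partner, then vary antibody alone around 2.5 nM, as surplus antibody reduces signal. Compounds get 30 minutes with the partners, followed by 30 minutes with antibody.

Before booking, I need Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| above 0.5, calculated with and without competitor. Blanks say nothing about displacement.

I should also budget for gel shifts and cellular assays of Tat-dependent transcription, Tat-independent transcription and viability. Most hits will drop out, and unexpectedly high cellular potency would make me suspect another target, perhaps a transcriptional kinase.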